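USER II is supposed to snip open hairpin adapters so that a sequencing library can be amplified. I read that it manages little when added straight to a completed ligation, even a heat-inactivated one, yet works after column cleanup. Some carried-over component, still unknown, is probably responsible.

Parasite PCR on cat faeces also benefits from cleanup. Inhibitors follow the DNA through extraction and can make infections disappear, while a preliminary solvent wash lessens their effect. What I take from both is that a reaction answers to everything in the tube.

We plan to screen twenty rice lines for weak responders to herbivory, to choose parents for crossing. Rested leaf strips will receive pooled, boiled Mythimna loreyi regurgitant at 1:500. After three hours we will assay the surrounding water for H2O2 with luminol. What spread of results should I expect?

Our measuring tube will also inherit an unpurified ingredient from an earlier step, and such ingredients can push readings towards zero. The regurgitant is my ligation mixture or faecal residue, and light output is what stands to suffer. Crude secretions suppress luminol at this dilution, and boiling is unlikely to cure that. I expect readings bunched near the controls, with good responders liable to be selected as defective.

I'll replace boiling with dialysis of unheated secretions at 3.5 kDa, which is known to relieve the suppression and retain the larger elicitors. A 2 µM H2O2 spike should then give nearly the same gain as in water. Once it does, I'll apply the retained fraction at 1:100 and score each line's rise from baseline at one, three and five hours.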